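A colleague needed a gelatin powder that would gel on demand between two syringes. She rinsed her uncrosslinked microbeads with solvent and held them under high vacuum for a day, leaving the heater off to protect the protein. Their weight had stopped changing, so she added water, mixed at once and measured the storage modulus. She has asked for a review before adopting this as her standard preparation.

The drying step should change. Even unheated, high vacuum leaves these beads slow to absorb water, and shear only joins hydrated surfaces, so gelation lags. A steady weight cannot reveal this. For use on demand, she should dry a thin, ventilated layer for 24 hours at atmospheric pressure, 25 °C and roughly 25% relative humidity, skipping vacuum entirely. Besides weighing it, she should check that it absorbs a 20 µL water drop in around one second. The powder she has already made needs an hour in water before mixing.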